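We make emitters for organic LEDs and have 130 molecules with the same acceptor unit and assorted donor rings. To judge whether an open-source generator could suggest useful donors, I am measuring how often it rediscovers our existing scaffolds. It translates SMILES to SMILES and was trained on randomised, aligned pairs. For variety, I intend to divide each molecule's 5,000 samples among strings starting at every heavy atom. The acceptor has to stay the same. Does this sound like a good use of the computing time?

I would spend each molecule's budget on one string that lists the acceptor first. Because aligned pairs often have matching openings, the decoder probably conserves whatever leads and experiments further along. Starting everywhere would often conserve a donor while putting the acceptor at risk.

Define the acceptor as a substructure query. Repeatedly apply RDKit's RenumberAtoms with shuffled indices, export with canonical=False, and use _smilesAtomOutputOrder to find a string whose first atoms are the matched ones. Where branches intervene, choose the earliest completion of the acceptor.

Next, supply those opening tokens as already decoded, checking that they include no donor and block no donor site. Expect this to add less than the reordering does. Sample multinomially at temperature 1.2 and abandon strings that cannot become valid.

The benefit is unproven for emitters, so compare this with your scheme and with canonical inputs on a few molecules at equal budgets. Track acceptor retention and the mean fraction of known Bemis–Murcko scaffolds found per input, disregarding its own. Both should rise before you commit.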